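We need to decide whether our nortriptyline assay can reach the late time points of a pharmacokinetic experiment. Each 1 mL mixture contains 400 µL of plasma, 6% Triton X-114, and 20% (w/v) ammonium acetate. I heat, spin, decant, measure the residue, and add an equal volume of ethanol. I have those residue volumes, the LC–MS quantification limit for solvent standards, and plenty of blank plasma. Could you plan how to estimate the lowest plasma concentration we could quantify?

Your estimate depends on the extract volume, so establish that first. At 20% ammonium acetate, the surfactant can sit between two aqueous layers. Your decanted residue may include the lower one, and matching that residue with ethanol carries the excess into the final volume. If the lower layer were as large as the extract, your injected solution would be about half as concentrated as it could be, and saltier too.

1. Process spiked blank plasma and examine it before pouring. Count the layers and identify the viscous one. The three-layer pattern has limited documentation, so confirm it in your own tubes.
2. Decant the upper aqueous liquid and save it.
3. If an aqueous layer remains underneath, pass a microsyringe to the bottom and withdraw it slowly, leaving the surfactant in place. Save this liquid too. Do this before any ethanol is added.
4. Spin again, remove any further water, and measure the surfactant volume, Vs. The theoretical preconcentration relative to plasma is 400 µL/Vs.
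5. Add ethanol to match this volume, and record the final volume, Vfinal.
6. Determine fractional recovery, R, by comparing samples spiked before and after extraction. Assay both saved liquids for lost drug.
7. Assess matrix effects separately by comparing a post-extraction spike with a solvent standard at the same concentration.
8. Estimate the plasma limit as the solvent limit × Vfinal/(R × 400 µL). Ion suppression or background can make the real limit higher, so verify accuracy and precision with plasma spiked near the estimate.
9. Compare the verified limit with the concentrations you expect at the late time points.

Before committing the real samples, try 10% salt as well. It should leave the surfactant at the bottom, so that decanting is sufficient. Because nortriptyline is basic, raise the pH to about 10 if recovery needs help, and inspect the layers again after that change.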